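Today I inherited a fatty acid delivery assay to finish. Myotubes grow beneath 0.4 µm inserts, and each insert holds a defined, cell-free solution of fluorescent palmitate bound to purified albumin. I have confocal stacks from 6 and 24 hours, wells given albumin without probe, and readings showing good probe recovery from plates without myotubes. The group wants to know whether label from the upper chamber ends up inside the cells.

Could these pores hide any delivery? That is a concern when donor cells release lipid in an unknown form, possibly as vesicles or droplets too large to cross, and it calls for unfiltered conditioned medium alongside. Here the only carrier supplied is albumin, which is far smaller than the pores, and there are no donors to shed anything bigger. Recovery is good, too. The inserts are suitable as they stand. I will subtract the albumin-only background, compare the two time points, confirm that the signal is intracellular, and report the uptake.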